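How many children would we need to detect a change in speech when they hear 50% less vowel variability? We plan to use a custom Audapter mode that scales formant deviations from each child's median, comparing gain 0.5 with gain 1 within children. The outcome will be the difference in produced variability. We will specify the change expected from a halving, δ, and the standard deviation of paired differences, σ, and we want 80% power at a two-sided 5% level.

A paired design needs approximately n = (1.96 + 0.84)² × σ² / δ² children. But δ assumes that heard deviation really is halved, so the calculation starts with the audio.

Each utterance yields a produced vowel and a processed copy. If tracking and filtering add errors comparable to natural deviations, the copy will retain scatter that the gain cannot remove. Whatever the cause, this mode leaves about half the measured mid-vowel deviation at gain 0, while magnifying accurately on average at 2.5. Gain 0.5 could thus deliver too little reduction and leave the study underpowered.

Pilot children at gains 0 and 1, recording both signals. Over 40–60% of each vowel, compute c = 1200 × log2(F / median) for F1 and F2, then D = sqrt(c1² + c2²). Each child's delivered fraction is R = mean heard D / mean produced D.

If average R at gain 0 is about 0.5, first try a gain near 0. Raise it if R is clearly lower. Prespecify exclusion for R of 1 or more under attenuation, and estimate the excluded fraction, q. Once the final setting is confirmed to give about 0.5, recruit n / (1 − q) children, rounded up.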